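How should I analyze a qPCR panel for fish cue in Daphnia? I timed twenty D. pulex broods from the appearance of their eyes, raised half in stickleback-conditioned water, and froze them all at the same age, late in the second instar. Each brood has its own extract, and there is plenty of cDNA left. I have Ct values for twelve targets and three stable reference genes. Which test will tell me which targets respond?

The usual first try is a t-test on ΔCt, but equally old broods can occupy different molt sub-stages, which can shift expression more than cue does. If exposed broods lag, premolt genes look repressed.

Run kkv and nvd1 on your leftover cDNA, since both climb toward molting. Group broods by their normalized levels, and compare only within groups replicating both treatments. There, fit `ΔCt ~ phase + treatment`, where phase is the markers' first principal component. This qPCR version is untested, so check that both markers rank your broods similarly.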